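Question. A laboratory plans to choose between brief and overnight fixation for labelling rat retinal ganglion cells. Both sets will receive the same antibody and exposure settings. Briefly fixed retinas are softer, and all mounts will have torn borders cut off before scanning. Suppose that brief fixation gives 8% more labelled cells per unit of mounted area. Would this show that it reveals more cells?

Model answer. No. A portion of each specimen is discarded, and it isn't a random portion. An estimate from the rest inherits the bias of that selection. Geneticists meet this when they exclude very common variants: in non-recombining DNA, they can thereby erase signs that harmful mutations have spread, and overestimate adaptation.

The excluded portion here is the border, where ganglion cells are several times sparser than in the centre. If soft retinas lose more border, they will look denser with identical labelling, and the laboratory could adopt a protocol for its tendency to tear.

Uneven loss of periphery raises whole-mount density and depresses total counts, so the protocols must be judged on matching retinal territory. Mark superior on each eye, close relief cuts in the images, and align them at the optic disc. Measure density in the area preserved throughout both sets. An advantage due to trimming should fade there, whereas better labelling should persist.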